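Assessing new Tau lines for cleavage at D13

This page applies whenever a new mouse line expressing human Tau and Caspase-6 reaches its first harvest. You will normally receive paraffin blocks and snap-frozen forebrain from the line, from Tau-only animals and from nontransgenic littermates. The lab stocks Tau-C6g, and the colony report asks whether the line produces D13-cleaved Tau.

Immunostaining is customary, but Tau-C6g labels paraffin sections of epitope-free brain, so stained cells cannot prove cleavage. Use a denaturing blot.

1. Homogenize each genotype in RIPA with protease and phosphatase inhibitors to preserve Tau.
2. Digest 200 ng recombinant human Tau with 330 ng active Caspase-6 for one and four hours at 37°C. This supplies the essential standard.
3. Clear caspases from Tau-only lysate by heating (95°C, five minutes) and centrifuging. Acetone-precipitate the supernatant and similarly digest 100 µg in caspase buffer, to test detection of brain Tau.
4. Blot digests, undigested controls and 20 µg lysates. Apply Tau-C6g overnight at 4°C, at a dilution that ignores intact Tau, then a light-chain-specific secondary to avoid heavy chains.
5. Check digestion on duplicate blots, where Tau12 should fade while total Tau remains.
6. Score Tau-sized bands as positive only when nontransgenic and undigested recombinant lanes lack them. Implicating Caspase-6 requires exceeding Tau-only animals.
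7. Log absent bands as inconclusive, because cleaved brain Tau can go unseen. Sensitivity in vivo is unestablished, so always report the step 3 result.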